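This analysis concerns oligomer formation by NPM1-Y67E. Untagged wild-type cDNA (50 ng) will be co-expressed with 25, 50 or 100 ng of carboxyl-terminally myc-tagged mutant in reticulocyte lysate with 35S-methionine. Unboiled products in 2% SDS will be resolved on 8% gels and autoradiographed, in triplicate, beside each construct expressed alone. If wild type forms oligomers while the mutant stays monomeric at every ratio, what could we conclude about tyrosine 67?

I notice that the mutant differs from wild type in two ways, the substitution and the myc tag, so could the tag be keeping it monomeric? It would have to abolish assembly almost completely, both alone and with untagged partners. NPM1 pentamerises through its amino-terminal core, roughly the first 120 residues, which assembles without the rest of the protein. The tag is a short peptide at the far end of a 294-residue chain, separated from that core by a long disordered region and the nucleic-acid-binding domain. NPM1 also tolerates much larger fusions. Tyrosine 67, by contrast, lies within the core itself. A tagged wild-type lane would be a tidy confirmation, but the tag is an unlikely explanation, and it usefully lets me distinguish the two monomers by size.

I then ask what the gel measures. Wild-type NPM1 oligomers are unusually resistant to SDS when unboiled, and the wild-type lanes would confirm that here. A mutant that assembled weakly could still fall apart in 2% SDS, however, so I can speak about stable oligomers without excluding looser association in the lysate. That limits the wording, but the defect would still be real. A visible mutant monomer band also tells me that the missing oligomer isn't simply failed translation.

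I would conclude that replacing tyrosine 67 with glutamate prevents formation of SDS-stable NPM1 oligomers, and that wild-type subunits do not rescue it. If the wild-type oligomer signal holds up at a twofold excess of mutant DNA, the mutant also shows no evident dominant-negative effect over this range. Position 67 is therefore important for the folding or assembly of a stable core. This is compatible with regulation by phosphorylation but doesn't demonstrate it, because glutamate removes the aromatic ring as well as adding charge. Y67F would help separate those effects.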